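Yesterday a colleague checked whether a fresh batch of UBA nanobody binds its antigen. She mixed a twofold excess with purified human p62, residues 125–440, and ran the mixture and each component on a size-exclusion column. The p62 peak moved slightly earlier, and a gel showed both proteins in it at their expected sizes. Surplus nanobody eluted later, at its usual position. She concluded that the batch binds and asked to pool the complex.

Her reading is correct, and she can pool the peak.

Extra care is needed when a binder is added to p62 that has polymerized through its N-terminal PB1 domain. A UBA nanobody can disrupt those oligomers from the other end of the protein, so the complex elutes later, near an assembly-defective mutant. This is known for only one nanobody, but it justifies additional controls with full-length wild-type protein.

Her construct begins at residue 125 and lacks PB1 altogether. There are no PB1 polymers to lose, so the ordinary expectation applies: binding makes the particle somewhat larger and moves it somewhat earlier. The nanobody's co-elution with p62, well ahead of its position when run alone, supports complex formation. A PB1 mutant reference or a particle count would add nothing to this batch check.

She should combine the central fractions containing both proteins, leave out the surplus nanobody, and measure the concentration as usual. Her record should name the construct and state that the batch binds it.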